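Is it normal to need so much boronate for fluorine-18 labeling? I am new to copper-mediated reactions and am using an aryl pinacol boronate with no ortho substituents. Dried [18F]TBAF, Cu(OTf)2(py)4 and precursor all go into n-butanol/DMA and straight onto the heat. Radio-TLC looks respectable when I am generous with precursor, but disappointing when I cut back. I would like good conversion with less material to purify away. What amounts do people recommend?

Most people mix everything, heat, and answer poor conversion with more precursor. The trouble is that mixing everything at once may itself be losing you about half the conversion at low loading, so you end up spending boronate to make up for it. Let the fluoride stir with the copper first.

Here is how I would set it up.

1. Make two separate solutions. One holds 7 µmol of boronate in 300 µL DMA (multiply the molecular weight by 0.007 to get milligrams). The other holds an equimolar amount of copper complex, about 4.9 mg, in 100 µL DMA.
2. Go light on base when drying the fluoride, using 0.75 µmol tetrabutylammonium bicarbonate. Dissolve the residue in 200 µL n-butanol.
3. Pipette in just the copper, and **give it 5 minutes of stirring at room temperature**. This is the important part.
4. Now add your boronate and stir for 10–15 minutes at 110 °C.
5. Let it cool and quench with 1 mL water.

Support for this is still thin, and five minutes may not be the best duration, so do repeat runs both ways on your compound. Once you see a benefit, leave the stir in and cut boronate and copper together until you approach your minimum acceptable conversion. To allow for decay, pick the heating time t, in minutes, with the highest conversion × 2^(−t/109.7).

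Stick to about one volume of butanol per two of DMA, as skimping on alcohol hurts. Extra copper tends to buy little and adds cleanup. Don't count on the stir to rescue a hindered substrate, and retest if you switch fluoride source or precursor class.

Lastly, confirm your product by HPLC co-injection, and inject a genuine sample of the protodeboronated arene. It can run close to your tracer and occupy the same binding site.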